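A drug-delivery chemist would naturally assume that particles with the right size, charge and targeting protein will enter cells. Yet polymer-RNA complexes precoated with the surfactant polysorbate 80 can pass those checks and hardly enter at all, possibly because they disintegrate in culture medium.

Parasitologists meet a similar surprise. After certain drugs, Leishmania cells still glow and exclude a dye that marks the dead, but their cultures mostly never regrow. Why some lines recover is unknown. In both fields, the convenient test demands less than the real task does.

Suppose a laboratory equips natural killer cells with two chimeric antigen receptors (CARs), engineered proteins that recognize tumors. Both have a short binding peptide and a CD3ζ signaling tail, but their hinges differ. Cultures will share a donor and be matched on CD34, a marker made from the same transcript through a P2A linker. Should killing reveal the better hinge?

Like particle size or dye exclusion, CD34 certifies only a preliminary: the transcript is being read. The receptor must still accumulate. In T cells, one of two near-identical constructs can yield ample marker and almost no CAR, for reasons unknown. In killer cells this is only a suspicion, but it would make a sound hinge look useless.

Measuring killing cannot settle it, since absent and ineffective receptors both fail. Before matching cultures, run a western blot against the CD3ζ tail, with unmodified cells alongside. The CAR should appear above natural CD3ζ, which runs near 16 kDa. Match on CD34 only if receptor per marked cell is comparable, and retest any poorly expressed design without its marker.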